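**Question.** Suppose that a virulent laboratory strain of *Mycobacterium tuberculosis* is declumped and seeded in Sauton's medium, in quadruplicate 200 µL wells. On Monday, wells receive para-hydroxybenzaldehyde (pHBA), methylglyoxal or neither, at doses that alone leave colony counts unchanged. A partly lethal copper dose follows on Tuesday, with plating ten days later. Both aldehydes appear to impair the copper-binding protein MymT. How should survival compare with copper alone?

**Model answer.** Direct aldehyde toxicity is the obvious concern, but neither dose changes counts by itself.

More important is that two distinct agents are delivered in exactly the same way. Agents have their own working conditions, and a uniform procedure favours whichever it happens to fit. In mice, injection into muscle suits an HIV mRNA vaccine but can make a protein vaccine look inert, possibly through loss of structure, although that protein works in the abdominal cavity.

Here the uniform choice is the Monday-to-Tuesday interval, and a common target does not guarantee that it fits both compounds. Which one it penalizes cannot be deduced, but it is known to be methylglyoxal. Expect fewer survivors with pHBA and more with methylglyoxal, which could then be wrongly dismissed as a sensitizer.

The direction of each effect depends on timing. Methylglyoxal increases killing when it arrives with copper, whereas pHBA needs its head start and appears to protect without it. The size and cause of either protection remain uncertain. The design should therefore keep 1.2 mM pHBA on Monday, 24 hours ahead, and add freshly diluted methylglyoxal with Tuesday's copper. Each schedule needs untreated, copper-only and aldehyde-only controls matched for time in medium, and each result should be reported with its schedule.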